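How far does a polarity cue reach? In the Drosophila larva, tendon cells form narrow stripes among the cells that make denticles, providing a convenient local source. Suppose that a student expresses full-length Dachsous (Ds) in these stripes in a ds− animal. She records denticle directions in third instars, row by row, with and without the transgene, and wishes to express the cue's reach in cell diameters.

The farthest altered row can exaggerate that reach, because distant cells may change even when signalling is impossible. Four genotypes are therefore required. To the existing pair, add animals lacking the binding partner Fat (ft−), carrying the same driver with and without the same transgene. Each mutant needs its own baseline because their resting polarities differ. Find the transgene's effect on each row within each mutant, then subtract the ft− effect from the ds− effect. The range ends at the last consecutive cell whose remaining shift toward the source exceeds its uncertainty.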